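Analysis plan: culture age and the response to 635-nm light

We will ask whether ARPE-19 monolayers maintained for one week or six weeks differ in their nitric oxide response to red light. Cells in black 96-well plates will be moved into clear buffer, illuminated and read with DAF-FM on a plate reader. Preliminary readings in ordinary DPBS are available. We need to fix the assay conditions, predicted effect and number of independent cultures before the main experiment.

These readings arise as dye accumulates a fluorescent product inside cells whose external fuel comes entirely from the exposure buffer. That fuel can determine both whether light has an effect and which way it goes. Our working expectations are a rise of about 15% with pyruvate, nothing without substrate, and a fall of about 20% an hour after exposure with succinate. The preliminary DPBS readings therefore cannot tell us how to size an experiment in another buffer.

1. The default buffer will be DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, held at 37°C during exposure. Neither glucose nor arginine will be accepted as an untested replacement.
2. At both culture ages, we will pilot pyruvate, no substrate and any proposed alternative side by side. Each will have foil-covered shams on the same plate. Predicted direction and sample size will use only the effect and variability in the buffer finally chosen.
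3. For each age, buffer and time, we will compute 100 × (exposed − sham)/sham. Ages will be compared within one buffer. Raw fluorescence will accompany every percentage, since baselines can be several times lower without pyruvate.
4. We will test doses around the expected plateau of 3 J/cm² by varying duration at 0.8 mW/cm². Irradiance will stay fixed because it affects signal per joule.
5. Plates will be read immediately and every 15 minutes for four hours, to capture a possible early dip and a rebound near 90 minutes. Slopes will estimate production rates.
6. A nitric oxide scavenger and illuminated cell-free dye will check specificity. Dim shams with an absent or negative response will prompt a retest with pyruvate before any dose change.

Support for these expectations is limited to one line, wavelength and probe, and the mechanism is unproven. Our pilot will overrule them where it disagrees, and conclusions will not extend to complete medium or tissue.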